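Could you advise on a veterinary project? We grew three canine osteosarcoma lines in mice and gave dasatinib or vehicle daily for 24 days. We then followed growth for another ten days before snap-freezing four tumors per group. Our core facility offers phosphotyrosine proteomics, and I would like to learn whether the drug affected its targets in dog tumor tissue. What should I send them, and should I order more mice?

The standard move is to dose a fresh cohort and harvest within hours, on the assumption that signaling rebounds once the drug clears. That assumption can fail after prolonged treatment. Xenografts given weeks of dasatinib can show reduced target phosphorylation one to three weeks later, so send the tumors you already have.

1. Request isobaric labeling, followed by phosphotyrosine antibody and metal affinity enrichment. Search against both dog and mouse proteins.
2. Have the core adjust loading from supernatant channel medians, which preserves any widespread loss of phosphorylation.
3. Express each site as log2(treated / vehicle mean) within its own line. Test across lines, apply Benjamini–Hochberg correction, and inspect each line's direction.
4. Look for a joint decline in Src family kinases, tensin and protein kinase C delta, supported by lower DDR1 and ephrin receptor phosphorylation. Include tumors that kept growing, since they may show it too.
5. Check whether size, protein abundance or immune content accounts for the decline.

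This expectation rests on limited breast cancer evidence, so let your own ratios establish the effect in osteosarcoma. If they are flat, an earlier harvest becomes worth the mice.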